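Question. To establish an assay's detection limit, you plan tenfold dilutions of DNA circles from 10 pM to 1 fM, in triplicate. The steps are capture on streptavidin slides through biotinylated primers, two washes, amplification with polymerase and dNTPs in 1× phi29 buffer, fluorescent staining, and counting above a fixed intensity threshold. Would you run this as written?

Model answer. A threshold is being applied to objects that take shape on a surface. Such a test responds to how concentrated their light is, so a fully formed object can fail simply by being spread out.

In unsupplemented buffer, rolling circle products on streptavidin glass are diffuse and misshapen, probably because they bind the slide as they lengthen. Many will fall below threshold, and others will register as multiple peaks. The weakest dilutions could become indistinguishable from blanks, making the assay seem needlessly insensitive.

I would first add PEG 4000 to the amplification step at 15%, or 15 µl of 50% stock in each 50 µl. Far more effective than compaction oligonucleotides, it makes nearly every captured circle appear as one bright, round spot. I would then run the series and check for a log-log slope near one.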